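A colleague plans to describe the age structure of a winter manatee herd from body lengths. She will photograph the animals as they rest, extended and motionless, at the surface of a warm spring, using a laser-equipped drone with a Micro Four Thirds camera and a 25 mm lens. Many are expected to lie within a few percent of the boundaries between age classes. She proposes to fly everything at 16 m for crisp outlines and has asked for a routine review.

Compare three heights on a manatee-sized target before settling on one. Moor a float of known length in the spring and photograph it on roughly ten independent hovers apiece at 16, 30 and 45 m. Use a calibrated lens, and adjust for tilt if the laser moves with the airframe. Scale each image by multiplying length on the sensor by height over focal length, then find the spread and mean error at each height.

Crisp outlines do not guarantee precise lengths. On straight, stationary dolphins, this equipment scatters by 2–3% at 16 m and only about 1% at 40–50 m. In my view, the chief culprit is error in the height reading, which weighs more heavily close to the water. Similar scatter in manatees would put borderline animals in the wrong age class, but I would not prescribe the dolphin height for a different species and site without checking.

I recommend approving the survey with one amendment: she should fly at the height that measures the float most repeatably with tolerable bias.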